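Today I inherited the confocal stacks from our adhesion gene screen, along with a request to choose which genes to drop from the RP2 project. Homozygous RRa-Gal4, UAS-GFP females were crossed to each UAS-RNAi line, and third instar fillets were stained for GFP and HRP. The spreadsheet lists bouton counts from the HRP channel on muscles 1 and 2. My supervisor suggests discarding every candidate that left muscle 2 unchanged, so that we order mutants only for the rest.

Dropping a gene assumes that its hairpin reached RP2. Did it? These larvae got the driver-GFP chromosome only from their mothers. In third instars, I should expect one copy to label aCC on muscle 1, and two to be needed for RP2 and muscles 2, 9 and 10. HRP stains terminals regardless, so the spreadsheet would hide the difference. I will mark these candidates as untested in RP2 and discard none yet.

First I will open the GFP channel and tally labeling by muscle, since not every lab sees this pattern. Dark terminals would not exclude weak or earlier Gal4 activity, but they would give me no grounds to trust a negative.

The retest needs homozygous driver larvae. For hairpins on II, I will use double balancers to make stocks homozygous for hairpin and driver. For those on III, I will recombine hairpin and driver in females and confirm every transgene. Each then gets crossed to the driver stock, with any balancer marked visibly in larvae. Controls get two copies too. Once RP2 knockdown is confirmed, I can make the shortlist.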